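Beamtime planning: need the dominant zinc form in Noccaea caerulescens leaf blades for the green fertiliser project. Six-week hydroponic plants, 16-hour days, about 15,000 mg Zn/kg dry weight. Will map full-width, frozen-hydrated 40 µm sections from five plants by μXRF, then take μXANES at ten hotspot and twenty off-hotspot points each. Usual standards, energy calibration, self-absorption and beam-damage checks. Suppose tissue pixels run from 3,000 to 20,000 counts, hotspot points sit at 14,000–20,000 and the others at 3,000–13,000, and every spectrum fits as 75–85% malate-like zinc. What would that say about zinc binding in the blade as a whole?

The blade's overall speciation is an average weighted by the amount of zinc in each location, so I first need to ask whether my points represent where the zinc is. In this plant, the brightest pixels should be large epidermal vacuoles, while the dimmer mesophyll could hold a substantial share through sheer volume. Hotspots alone would leave that open. But my off-hotspot points extend down to 3,000 counts, the bottom of the tissue range, and the two sets cover nearly every intensity across full-width sections. I have no reason to expect different chemistry in the narrow gap between 13,000 and 14,000.

Does taking a third of my points from hotspots bias the average? It would if bright and dim regions differed, but any weighting of values between 75 and 85% stays between 75 and 85%. Veins or cell walls could have other ligands, and a 40 µm section superimposes compartments. Still, those compartments contribute to the spectra roughly in proportion to their zinc, and a pool missed by all 150 points across five plants is unlikely to dominate.

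Could preparation have manufactured the uniformity? Thawing or drying could let vacuolar acids reach zinc bound elsewhere, but these sections stay frozen and hydrated, and the nearly sevenfold contrast argues against wholesale mixing. Beam damage and self-absorption are already being checked.

That leaves what the fit identifies. XANES distinguishes malate poorly from similar carboxylates and hydrated zinc, so I should keep the word "malate-like". The broad assignment makes chemical sense: 15,000 mg/kg is about 230 mmol/kg, far more than thiols or nicotianamine could plausibly bind, whereas vacuolar organic acids are abundant enough.

I would therefore conclude, with good confidence, that roughly four-fifths of the zinc in these blades is in a malate-like, oxygen-coordinated form, in both zinc-rich and zinc-poor tissue, consistent with vacuolar storage. The sampling supports that statement for the blade as a whole, and I will run the beamtime as planned.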